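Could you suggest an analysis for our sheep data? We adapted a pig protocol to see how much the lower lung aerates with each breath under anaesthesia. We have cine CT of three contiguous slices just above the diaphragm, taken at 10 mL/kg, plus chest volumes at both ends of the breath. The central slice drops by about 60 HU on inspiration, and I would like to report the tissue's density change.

First find out what moves into that slice. In pigs, lung here becomes about 3 HU denser per millimetre towards the hila. Inspiration pushes this denser tissue into the plane, so the recorded drop understates the tissue's own. Reports are mixed even in pigs, so you must measure the slope in your sheep.

Mask large vessels and bronchi consistently. Using inspiratory frames acquired simultaneously during ventilation, regress the three slice means on position. Call the slope g, counting a cranial increase as positive. Then deformably register the expiratory volume to the inspiratory one, inspect the match, and extract the slice's mean caudal shift, d. Do this for each PEEP, checking ventral-to-dorsal bands separately.

Tissue change equals observed change minus g × d, with changes taken as inspiration minus expiration. If g were 2 HU/mm and d were 4 mm, your −60 HU would become −68 HU. A flat slope would need no adjustment, and a negative one would mean the drop was exaggerated.

The formula lacks direct validation, so test it against tracked-tissue and fixed-plane changes in your volumes.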